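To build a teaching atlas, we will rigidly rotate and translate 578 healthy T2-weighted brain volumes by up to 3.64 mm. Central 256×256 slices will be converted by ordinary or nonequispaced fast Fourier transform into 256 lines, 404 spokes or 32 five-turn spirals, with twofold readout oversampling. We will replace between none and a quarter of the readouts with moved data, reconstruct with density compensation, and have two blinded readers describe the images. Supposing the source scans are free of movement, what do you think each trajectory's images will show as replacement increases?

I first want to know whether the trajectories would produce artefacts with no movement at all, since undersampling streaks or swirls could be mistaken for motion. A 256 matrix needs about π/2 × 256, or 402, full spokes, so 404 is enough. The spirals give 32 × 5, or 160, crossings between the centre and edge of k-space, against the 128 required. With evenly spaced turns and adequate sampling along each readout, they also meet the Nyquist limit. Density compensation should therefore leave only minor baseline differences, such as faint edge ringing.

I also wonder whether equal replacement fractions mean equal damage. Every spoke and spiral samples the centre of k-space, so moved and unmoved data average together there. Only a few Cartesian lines pass near the centre, and replacing those matters much more than replacing peripheral ones. That will make individual Cartesian images more variable, but it shouldn't overturn the trend across 578 volumes. With pixels of roughly a millimetre, shifts of up to 3.64 mm are large enough to disturb edges visibly, while at least three-quarters of the readouts still describe the original position.

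I therefore expect all three trajectories to give clean, nearly identical images at zero replacement, followed by increasingly obvious and distinct artefacts. Cartesian images should develop ghosts and ripples along the phase-encoding direction, particularly from bright cerebrospinal fluid and scalp. Radial images should develop fine streaks from high-contrast edges and mild blurring, generally preserving the anatomy best. Spiral images should develop curved ripples, arcs or swirls with some blurring, progressing in coarser steps because each interleaf carries about 3% of the data. At a quarter replacement, meaning 64 lines, 101 spokes or eight spirals, the brain should remain recognisable but have degraded fine detail, and the added artefacts can reasonably be attributed to the simulated motion.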